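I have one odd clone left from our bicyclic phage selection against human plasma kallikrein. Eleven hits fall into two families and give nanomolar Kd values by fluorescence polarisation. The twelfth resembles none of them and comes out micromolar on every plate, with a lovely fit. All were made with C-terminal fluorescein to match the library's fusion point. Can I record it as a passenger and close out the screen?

A reproducible micromolar curve can arise in two ways. A feeble binder may survive panning because several copies on one phage grip together. Alternatively, a strong binder may be spoiled by its fluorescein, perhaps through a clash or a change in loop shape. That can happen even at the fusion point, because dye and coat protein are chemically unalike. Further plates with the same conjugate cannot separate these explanations.

Record the clone as unresolved, since losing it means losing a whole family. Have it remade twice, once bare and once with N-terminal fluorescein on a short spacer. Titrate kallikrein into roughly 1 nM of each fluorescent version and look for a difference well outside replicate error.

Measure the bare peptide by surface plasmon resonance. Failure to compete with the other families' tracers would be ambiguous, as it might occupy another site. Include unlabelled versions of the other contenders and rank on those values.

Call it a passenger only if it is weak without dye. Label effects this large are possible, but their frequency is unknown.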